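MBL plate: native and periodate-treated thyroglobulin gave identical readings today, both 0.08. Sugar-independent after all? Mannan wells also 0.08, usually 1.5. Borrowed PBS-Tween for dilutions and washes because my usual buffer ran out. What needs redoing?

Redo the whole plate in a calcium-containing buffer. Today's result says nothing about sugar dependence, because the mannan control failed too. The borrowed PBS-Tween is the likely cause, since MBL needs calcium to bind and ordinary PBS has none.

Make 20 mM Tris, pH 7.4, 150 mM NaCl, 5 mM calcium chloride and 0.05% Tween 20, and use it for the MBL, antibodies and every wash. Don't just add calcium to PBS, as it precipitates. Coat fresh wells with mannan and both thyroglobulins, including blanks and a set with 10 mM EDTA in place of calcium. There's no reason to repeat the periodate treatment.

If sample is scarce, first compare the two buffers on a mannan strip. A return to about 1.5 with calcium settles it. If both stay flat, mix a little conjugate with substrate to check detection, and see whether the borrowed buffer contained azide, which inhibits HRP. If detection works, try fresh MBL and primary antibody.

Once mannan is back, native thyroglobulin must read clearly above blank before the periodate comparison means anything.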